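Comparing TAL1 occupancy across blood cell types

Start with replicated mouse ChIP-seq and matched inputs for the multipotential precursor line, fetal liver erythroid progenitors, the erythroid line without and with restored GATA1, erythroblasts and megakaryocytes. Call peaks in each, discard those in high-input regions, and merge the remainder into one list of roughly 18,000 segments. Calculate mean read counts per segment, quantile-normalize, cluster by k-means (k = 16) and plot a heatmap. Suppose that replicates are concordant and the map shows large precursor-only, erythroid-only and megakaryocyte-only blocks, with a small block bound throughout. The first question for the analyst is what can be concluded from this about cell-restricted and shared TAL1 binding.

The first issue is whether the clustering could manufacture the pattern. Dividing 18,000 segments among 16 clusters gives about 1,100 per cluster on average, and k-means will draw boundaries even through a continuum. However, it only reorders the rows and cannot make a segment strong in megakaryocytes and weak in erythroblasts. For the balance to reverse, many thousands of broadly bound segments would have to be hidden inside the restricted blocks, where they would be visible as signal across the columns. Sixteen clusters are also ample for a handful of major patterns. Another k would split or merge blocks and move marginal segments without changing the overall picture.

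The second issue is unequal sensitivity, together with quantile normalization. Counting reads at every merged segment in every sample avoids treating a narrowly missed peak call as absence. Normalization then forces identical distributions, which erases global differences in occupancy and can inflate noise in a weak dataset, but it preserves the ranking within each sample. If the same sites were bound everywhere and only ChIP efficiency differed, the same rows would rank highly everywhere. Good peaks are roughly five to tens of times background, whereas counting noise at 50 reads is about 15%. Such noise could blur weak sites, but could not generate large reciprocal blocks that recur in replicates and across related erythroid samples.

The map therefore supports the straightforward conclusion that TAL1 occupancy is largely cell-restricted, with distinct precursor, erythroid and megakaryocyte sets and only a small core bound throughout. This is consistent with substantial redistribution during lineage commitment and maturation. The exact proportions are approximate, restricted means strongly preferential among the cells sampled, and the precursor set describes a cultured line. Absolute occupancy and the regulatory function of individual sites would require other measurements.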